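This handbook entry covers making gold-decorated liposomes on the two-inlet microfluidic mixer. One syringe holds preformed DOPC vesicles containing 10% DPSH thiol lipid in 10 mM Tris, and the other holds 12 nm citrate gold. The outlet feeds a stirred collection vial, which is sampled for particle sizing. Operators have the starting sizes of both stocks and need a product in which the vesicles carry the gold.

1. Check vesicle zeta potential before loading. DPSH's phosphate makes membranes negative, so they repel citrate gold before Au–S bonds form, even with rapid mixing.
2. Replace negative stock with DOPC:DOTAP:DPSH at 65:25:10 by mass, and confirm a positive reading. Cationic DOTAP draws gold into contact.
3. Combine vesicles (3 mg/mL) and colloid (1 mM gold atoms) at 100:220 by volume, then stir for two hours at room temperature to allow attachment.
4. Check for one size population with an increased Z-average, because these amounts may need adjusting on a chip.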